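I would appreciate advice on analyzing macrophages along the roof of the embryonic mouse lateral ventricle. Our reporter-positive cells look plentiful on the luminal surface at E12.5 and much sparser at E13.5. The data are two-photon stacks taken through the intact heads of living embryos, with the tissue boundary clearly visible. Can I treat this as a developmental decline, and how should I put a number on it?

Sparse surface counts arise either because few cells were there or because cells fell off during preparation. The second happens when brains are sectioned and stained with the ventricular lining exposed, even on slides, and it is the reason for sealing thick slices in fresh agarose before immunostaining. You imaged living embryos with closed ventricles. Nothing was cut or rinsed, so you can read the decline as developmental and analyze the stacks directly.

Select the same dorsal region at both ages and hide the age labels where practical. Trace the ventricular boundary in three dimensions, count reporter-positive cell bodies touching its luminal side, and divide by the traced area. Tally free luminal cells separately. Calculate one density per embryo, then report the difference between ages with a confidence interval, allowing for shared litters.

As in any deep imaging, use only fields where cells are clearly resolved at the depth of the surface. Limit your conclusion to the superficial region you could reach. A marked drop between these stages is expected.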